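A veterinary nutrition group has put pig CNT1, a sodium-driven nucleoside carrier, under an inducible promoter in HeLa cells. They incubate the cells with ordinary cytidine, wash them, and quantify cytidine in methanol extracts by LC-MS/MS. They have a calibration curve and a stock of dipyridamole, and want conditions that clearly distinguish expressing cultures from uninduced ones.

Start from what an extract contains. Let C be the control content, comprising background uptake and the cells' own cytidine, and let T be the amount added by induction. The fold change is then 1 + T/C.

Suppose that blocking the host's equilibrative transporters multiplies T by a and C by b. The fold change becomes 1 + (a/b)(T/C), so the blocker helps only if a exceeds b.

One expects b to be below one, since less substrate enters. Yet with unlabelled uridine, dipyridamole can make b about twice a, possibly by trapping endogenous nucleoside. That mechanism is unproven, and cytidine needs its own measurement.

Run induced and uninduced triplicates with no inhibitor, with 50 nM nitrobenzylthioinosine to block ENT1, and with 5 µM dipyridamole. Include cytidine-free blanks for each, since a raised blank points to retention. Normalize to protein and divide induced by uninduced without subtracting blanks, which can make the denominator unstable. Keep the condition with the highest reproducible ratio, even if another gives bigger peaks.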